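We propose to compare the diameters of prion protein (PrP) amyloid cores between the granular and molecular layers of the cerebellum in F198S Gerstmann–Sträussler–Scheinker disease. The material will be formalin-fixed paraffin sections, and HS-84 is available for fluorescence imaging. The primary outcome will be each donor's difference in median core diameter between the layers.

In fixed F198S cerebellum, HS-84 and pFTAA leave PrP cores unlit and label a surrounding rim. Diameters taken from either dye would describe that rim, which is probably amyloid-β (Aβ). An absence of tau would not identify it as PrP.

We will therefore image cores with thioflavin S, which does label them, and verify each on an adjacent section with a mid-region PrP antibody. Because thioflavin S also binds Aβ, a second adjacent section will be immunostained for Aβ to guide rim exclusion. Only verified core diameters will enter the layer comparison.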